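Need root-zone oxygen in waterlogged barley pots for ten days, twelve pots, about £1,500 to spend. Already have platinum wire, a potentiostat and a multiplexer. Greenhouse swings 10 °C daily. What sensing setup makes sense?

I would use your platinum wire for redox electrodes in all twelve pots. Waterlogged soil usually loses its oxygen within a day or two, after which oxygen sensors read zero while redox keeps tracking how reducing the soil becomes.

Make three per pot, with 5 to 10 mm exposed and the joints sealed in epoxy. Check them in ZoBell's solution and install at about 10 cm depth two days before flooding. Give each pot a gel-filled silver/silver chloride reference, roughly £30 to £60 each, and log open-circuit potential every 15 minutes. Add about 200 mV to obtain Eh. Values below roughly +300 mV at neutral pH indicate oxygen is essentially gone.

To capture the initial decline, add a separate platinum wire per pot for oxygen diffusion rate. Every few hours, apply about −0.65 V and read the current after four minutes. This estimates supply to a root, with values below about 0.2 µg per square centimetre per minute generally limiting growth.

Bury a few temperature probes and insulate the pots, since the current changes by a few percent per degree. Stand the pots in separate saucers to isolate them electrically.

If you need actual concentrations, borrow or rent an optical meter and spend the money on one robust, temperature-compensated probe for daily readings. Twelve continuous optical channels would exceed your budget.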